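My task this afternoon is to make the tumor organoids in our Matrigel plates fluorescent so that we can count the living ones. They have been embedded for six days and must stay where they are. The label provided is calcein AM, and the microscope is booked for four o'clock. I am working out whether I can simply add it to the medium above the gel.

Getting through set Matrigel would worry me if the label were a lentiviral reporter. For that job, I would have embedded the organoids in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, which lets vector reach them. Calcein AM, however, is a small molecule that diffuses readily through Matrigel, so that barrier does not apply. I will add it at our usual working concentration, incubate at 37 °C for 30–60 minutes, rinse, and image. An unstained well will give me the background, and the gel can stay as it is.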